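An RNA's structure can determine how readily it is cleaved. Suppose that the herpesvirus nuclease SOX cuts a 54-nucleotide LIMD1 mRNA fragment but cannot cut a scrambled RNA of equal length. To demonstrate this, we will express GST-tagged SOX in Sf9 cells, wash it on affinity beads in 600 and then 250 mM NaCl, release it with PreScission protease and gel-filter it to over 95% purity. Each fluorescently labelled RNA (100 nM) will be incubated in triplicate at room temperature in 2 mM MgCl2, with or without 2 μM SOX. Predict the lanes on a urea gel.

Following the fluorophore from tube to gel, I can find it on intact RNA, on a cleavage fragment or on tiny products near the dye front. Unlabelled fragments will be invisible, and denaturing loading buffer should release any RNA still bound to SOX.

What else could cut it? At 2 μM protein, even a 0.1% contaminant is about 2 nM, enough for an active ribonuclease, so 95% purity alone doesn't reassure me. However, it would have to survive the salt washes, protease elution and gel filtration, then attack LIMD1 while sparing an equally long scramble. Common contaminating ribonucleases would generally cut both at several positions, so I think this is an unlikely explanation for selective cleavage. A catalytically inactive SOX preparation would confirm the attribution. Magnesium-driven hydrolysis should be negligible at 2 mM and room temperature.

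I expect both enzyme-free lanes to show one 54-nucleotide band, and the scramble with SOX to look the same. LIMD1 with SOX should show a weakened full-length band and a discrete faster band, assuming one end label and one main cut. Its size will reflect the distance from label to cleavage site, and it should strengthen with incubation time as the parent band fades.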